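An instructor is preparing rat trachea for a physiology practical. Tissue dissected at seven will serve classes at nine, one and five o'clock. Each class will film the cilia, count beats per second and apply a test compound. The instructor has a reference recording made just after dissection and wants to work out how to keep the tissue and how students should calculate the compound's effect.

Start with what sets a reading. Write frequency as f(t) = f₀ × d(t) × E, where f₀ is the fresh value, d(t) is the change caused by holding, and E is the compound's effect.

The bath shapes d(t). For mouse trachea, sodium and potassium chloride keep it near 1 for about two hours, after which it sinks. Glucose prevents the decline and instead lifts it to roughly 1.3 over a long day. Added calcium, magnesium and buffer are unnecessary for twelve hours of beating. The candidate bath is therefore 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, kept at 37.5 °C.

Dividing by the morning reference gives d(t) × E, so an inert compound could look stimulatory by evening. An untreated piece from the same animal, read at the same hour, gives f₀ × d(t). Students should thus calculate E = treated frequency ÷ simultaneous untreated frequency.

Even the mouse evidence is slight, and rat tissue is unvalidated. Rehearse the whole day against L-15 with 10% fetal bovine serum, checking frequency, bead transport, viability and pH.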